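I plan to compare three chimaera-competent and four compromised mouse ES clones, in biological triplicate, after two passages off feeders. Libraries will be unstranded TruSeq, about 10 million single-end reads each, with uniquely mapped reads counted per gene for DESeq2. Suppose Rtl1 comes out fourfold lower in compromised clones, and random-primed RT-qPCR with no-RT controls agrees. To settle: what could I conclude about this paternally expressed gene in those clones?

Unstranded libraries and random-primed cDNA both lose track of which strand an RNA came from. That matters here because Rtl1 is overlapped by a maternally expressed antisense transcript, Rtl1as, the precursor of miR-127, miR-136 and several other microRNAs. Both assays would pool the two, so their agreement cannot identify the strand, and no-RT controls only exclude DNA contamination.

Could the antisense contribute enough to explain a fourfold fall? In ES cells it easily could. The maternal noncoding RNAs of this Dlk1-Dio3 region are normally well expressed, Rtl1 itself is low, and maternal silencing is a common defect in clones that make poor chimaeras. Since the microRNAs destroy Rtl1 mRNA, losing them could even raise the paternal transcript.

I could therefore conclude only that total RNA from this interval is lower, most likely through loss of Rtl1as. I will switch to stranded libraries or strand-specific RT with tagged primers, and check whether Meg3, Rian and Mirg fall too, with increased IG-DMR methylation. Until the strands are separated, Rtl1 could be down, unchanged or up.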